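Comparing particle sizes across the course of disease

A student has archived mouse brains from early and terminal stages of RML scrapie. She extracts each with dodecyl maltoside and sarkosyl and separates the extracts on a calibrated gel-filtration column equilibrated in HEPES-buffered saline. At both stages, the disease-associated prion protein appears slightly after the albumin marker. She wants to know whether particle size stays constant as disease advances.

Matching elution volumes can conceal very different sizes. Small oligomers may predominate early in infection, as they may after in vitro amplification. Protease-resistant particles from terminal brain are mostly multimers of hundreds of kilodaltons to megadaltons, with estimates varying by laboratory. Yet these too can elute near albumin, probably because the matrix holds them until micelles from the extract arrive. Light scattering offers little protection, since it may chiefly measure those micelles.

The deciding measurement is sedimentation. For each stage, layer the extract and its column peak on separate sucrose velocity gradients, with monomer and size standards in parallel. Match each sample's density to the gradient top to avoid reaggregation at an interface, and include a detergent-containing gradient. Small oligomers stay high, while large multimers travel down.

This column behavior has not been found consistently across laboratories, so check it locally. Inject a detergent blank to identify micelle scattering, and rerun with detergent in the eluent, where earlier elution suggests adsorption. Wherever the methods conflict, give the sedimentation bound, stating source, stage and standards.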